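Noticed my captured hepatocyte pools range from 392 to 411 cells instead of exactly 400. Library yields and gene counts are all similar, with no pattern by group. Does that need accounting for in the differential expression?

No, that needs no adjustment. Your pools are all within 3% of the target, which is less than the variation you'd expect from hepatocyte size, ploidy and how much of each cell lies in the section. Standard normalisation in DESeq2 or edgeR handles the small differences in library size.

Leave cell number out of the model, report the range in your methods, and carry on with the analysis.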